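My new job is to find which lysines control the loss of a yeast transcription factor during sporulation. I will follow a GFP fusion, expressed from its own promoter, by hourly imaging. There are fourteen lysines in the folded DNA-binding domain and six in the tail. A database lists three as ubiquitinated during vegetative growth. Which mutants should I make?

I could change a region at a time, but that makes one measurement speak for many alterations. Pooling works only if no member can hide another's effect. Here, thirteen bystander substitutions might make the factor unstable and conceal a protective fourteenth. I would see normal loss and go searching in the tail.

In a plant linker histone, a lysine-to-arginine block can clear on time although one of its substitutions alone causes persistence. The mechanism is unsettled, and for yeast this is only a suspicion, but I can't let a negative block exclude a domain.

I'll mutate the three listed sites singly and as one trio. I'll compare each with wild type before degradation starts, because loss of an already faint protein says little. Even with normal brightness, lysines from any negative set will stay on my list for individual testing.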